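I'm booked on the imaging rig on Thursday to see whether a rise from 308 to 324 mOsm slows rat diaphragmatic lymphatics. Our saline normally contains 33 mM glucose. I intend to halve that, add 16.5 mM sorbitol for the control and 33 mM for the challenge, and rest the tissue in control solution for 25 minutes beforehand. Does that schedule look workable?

Switch to mannitol at those concentrations. Sorbitol alone would slow your control by around 20%, and doubling it would add inhibition that looks osmotic.

Change the rest period too, since mannitol with 16.5 mM glucose holds frequency reliably for only about 20 minutes. High glucose can also slow vessels, so first test yours against 5 mM. Rest the tissue in glucose-only saline at a level that passes, and verify that the mannitol control matches it at equal osmolarity. Then allow 5 minutes for baseline and 15 for the challenge.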